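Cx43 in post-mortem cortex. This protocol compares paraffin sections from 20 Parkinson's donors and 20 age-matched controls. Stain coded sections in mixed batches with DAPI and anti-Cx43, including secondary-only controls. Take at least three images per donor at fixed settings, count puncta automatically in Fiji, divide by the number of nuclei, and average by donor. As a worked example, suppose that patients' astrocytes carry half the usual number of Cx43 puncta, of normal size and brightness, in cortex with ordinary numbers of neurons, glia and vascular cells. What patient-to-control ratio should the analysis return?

Cortical Cx43 puncta belong overwhelmingly to astrocytes, whereas DAPI labels every nucleus. Puncta per nucleus therefore reflects the number of puncta per astrocyte multiplied by the astrocytes' share of all cells. A smaller share in patients, for example through an influx of microglia, could mimic a loss of Cx43 per cell. In this example, however, neurons, glia and vascular cells are present in ordinary numbers, so the share is the same in both groups and cancels from the ratio.

The remaining puncta have normal size and brightness, so a fixed Fiji threshold should detect them equally well in patients and controls. Coding and mixed batches keep staining differences from tracking diagnosis. If controls averaged, for illustration, 20 puncta per nucleus, patients would average about 10.

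The analysis should return a patient-to-control ratio of about 0.5, correctly reflecting the halving of puncta per astrocyte.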